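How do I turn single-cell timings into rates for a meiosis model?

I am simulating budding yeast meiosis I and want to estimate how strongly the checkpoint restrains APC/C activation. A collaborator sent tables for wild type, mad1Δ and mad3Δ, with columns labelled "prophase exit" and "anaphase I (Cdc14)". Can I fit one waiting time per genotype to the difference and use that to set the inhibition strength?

Best answer: Such tables come from someone watching movies and recording "anaphase" when fluorescent Cdc14 leaves the nucleolus. That works for wild type and mad3Δ. In mad1Δ and mad2Δ, release often precedes even metaphase kinetochore splitting, so your fit would mistake it for early APC/C activation.

Request movies with tagged Rec8 and kinetochores for every genotype. Fit two waiting times, one from kinetochore reclustering to splitting and another from splitting to abrupt, sustained bulk Rec8 loss. Estimate inhibition from the second only. Let the first vary independently, because mad1Δ lengthens it while shortening metaphase.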